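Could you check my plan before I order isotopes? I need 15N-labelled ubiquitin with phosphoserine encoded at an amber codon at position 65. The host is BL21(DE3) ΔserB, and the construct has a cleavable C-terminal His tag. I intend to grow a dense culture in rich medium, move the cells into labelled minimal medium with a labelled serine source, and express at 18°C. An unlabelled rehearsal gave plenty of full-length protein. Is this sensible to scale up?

Yes, go ahead. Dense growth followed by cold expression is risky in hosts lacking release factor 1 (RF1), where near-cognate tRNAs fill the amber site with ordinary amino acids and a good yield can hide mostly unphosphorylated protein. Your BL21(DE3) ΔserB retains RF1, so failed incorporation mainly ends the chain. Those fragments lack your C-terminal tag and will wash through the nickel column. Keep the medium transfer and the 18°C expression, size the culture from your rehearsal yield, and confirm the finished sample by intact mass as you normally would.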